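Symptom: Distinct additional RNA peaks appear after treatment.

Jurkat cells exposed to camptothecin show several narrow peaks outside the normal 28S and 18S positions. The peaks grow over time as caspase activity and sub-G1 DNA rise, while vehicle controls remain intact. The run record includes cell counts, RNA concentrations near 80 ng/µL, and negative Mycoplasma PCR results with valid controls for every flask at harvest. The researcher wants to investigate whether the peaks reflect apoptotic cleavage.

**Assessment:** Narrow peaks can mislead when they come from infected or untested cultures, because Mycoplasma can turn the diffuse degradation typical of chemotherapy into discrete bands. Here, the very flasks that supplied the RNA tested negative. There is no reason to cure or replace the cells, and specific cleavage is a reasonable working interpretation. Apoptosis can produce such fragments and fits the other measurements.

**Action:** Proceed with the usual cleavage analysis.

1. Size the products, then hybridize northern blots with probes for each end of 28S rRNA to establish which pieces come from that molecule.
2. Repeat the time course with and without a broad caspase inhibitor, including vehicle and inhibitor-only controls. Verify that caspase activity is suppressed. Loss of the peaks would support caspase dependence.
3. Map the ends of confirmed fragments by primer extension or end sequencing.
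4. Confirm killing through counts below the starting number and failure to regrow after washout.

Describe the result as discrete rRNA fragmentation accompanying cell death. Naming the responsible nuclease requires direct evidence from perturbing that enzyme.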